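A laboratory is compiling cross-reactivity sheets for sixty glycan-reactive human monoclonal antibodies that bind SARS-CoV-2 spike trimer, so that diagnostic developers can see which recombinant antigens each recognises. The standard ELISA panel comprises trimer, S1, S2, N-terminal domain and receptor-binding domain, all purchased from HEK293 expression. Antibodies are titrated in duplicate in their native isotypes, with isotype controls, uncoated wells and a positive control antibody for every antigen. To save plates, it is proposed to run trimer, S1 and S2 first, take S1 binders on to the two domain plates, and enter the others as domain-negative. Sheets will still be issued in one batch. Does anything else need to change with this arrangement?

Both domains lie within S1, so the shortcut assumes that anything binding an isolated domain must also bind the larger fragment. For protein epitopes that is often a reasonable approximation. These antibodies recognise glycans, however, and a shared amino acid sequence does not guarantee the same sugars.

Glycan processing depends on how accessible each site is to enzymes during secretion, as well as on the construct and production conditions. A domain expressed alone can carry a different balance of oligomannose, complex and sialylated structures from the same domain within S1. Truncation can also expose sites that acquire O-glycans. Buying everything from HEK293 expression removes gross differences between host species, but does not make five separate products glycosylated alike. Coating adds another difference, because a small domain may present its glycans at a different density, which matters greatly for weak, avidity-dependent binding, especially by any IgM in the set.

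An antibody could therefore miss S1 and still bind the purchased receptor-binding or N-terminal domain. I cannot say how many will, but all sixty bind trimer, so an S1-negative result may only mean that the right glycan is scarce on that preparation. Even S2 binding would not exclude the domains, since the same sugar can occur on both.

Would the controls expose the mistake? Isotype controls and uncoated wells deal with background, and the positive antibodies show that each antigen is coated and detectable. None reveals what would have happened in a well that was never run. Developers would read an inferred negative as a measured one, and might choose that very antigen to avoid cross-reactivity.

Writing “not tested” would be honest, but would leave holes in the information the sheets exist to provide. Spot-checking a few S1 non-binders would not vouch for others with different specificities. With a single release date, staging also gets nothing to developers sooner.

I would drop the S1 gate and titrate all sixty antibodies against all five antigens, entering a negative only where one was measured.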